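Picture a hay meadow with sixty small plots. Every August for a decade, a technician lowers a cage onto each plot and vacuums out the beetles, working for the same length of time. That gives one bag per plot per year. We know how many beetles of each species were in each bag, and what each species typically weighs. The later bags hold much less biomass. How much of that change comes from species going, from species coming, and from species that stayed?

Even two bags filled on the same morning would hold different species, so we need a baseline. You might pool two years and redeal the beetles, keeping each bag's count. But suppose every species has halved. Your redealt bags show that entire decline, and after subtracting them you conclude that nothing happened.

Instead, compare each bag with itself. If it holds N beetles, draw k from a Poisson distribution with mean N/2, trying again if either side would be empty. Choose k beetles without replacement for A. The others are B.

Now partition. Loss is minus the biomass of species seen only in the first half. Gain is the biomass of those seen only in the second. Whatever change remains goes to shared species. Do it both ways round. This is your zero-year point, and the heart of the method is that real decline cannot get into it.

Next compare years, A with A and B with B. Why keep the halves? They miss more species than whole bags, so only halves match your baseline. Report biomass per half-bag. Start from each of the first five years, keep lags with at least two year pairs, and try other starting windows.

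Regress each component on lag, zeros included, with random effects for plot, starting year and comparison year. For heavy-tailed residuals, use sign(x)√|x|. Because bags recur, fit 1,000 random subsets using each bag at most once, and report the median with the 2.5th and 97.5th percentiles. Watch for losses deepening while gains stay flat.

Then challenge your answer. Refit without the zeros. Plot the controls and coverage, roughly 1 − singletons/N, by calendar year. Drop species found in under 10%, then 30%, of plots.

Support for halves as substitutes for true replicates is limited, and clumping can make them too alike, so check any real duplicates you have. Halves also tell you nothing about weather and catchability. And a beetle you stopped catching need not be extinct.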